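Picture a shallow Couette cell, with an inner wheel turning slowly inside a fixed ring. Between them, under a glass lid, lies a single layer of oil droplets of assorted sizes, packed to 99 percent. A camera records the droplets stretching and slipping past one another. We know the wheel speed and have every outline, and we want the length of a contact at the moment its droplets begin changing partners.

You might reason that the wheel barely moves between frames, so the last picture of a contact should show almost no flat part, with the water pockets at its ends touching. But the wheel sets only the average deformation. One contact can run far ahead of it, closing in a fraction of a second from a flat length of roughly one pocket width. The droplets need not be sticky for this to happen.

So take one pocket width as your first guess, and measure. Follow many contacts, align their histories at disappearance, and find the bend where slow shortening becomes rapid collapse. Read off the flat length and the separation of pocket centers there. Change the camera speed, then the wheel speed, and see whether the bend stays put.

Now compare that separation with the touching prediction, 2.0√((1−φ)/ρ), where φ is the equatorial packing fraction and ρ counts droplets per area. If yours is larger, a model using the prediction will yield too late, which you can check against droplet elongation at yield. We don't know the mechanism, and the evidence rests on one emulsion system, so this cell needs its own calibration.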